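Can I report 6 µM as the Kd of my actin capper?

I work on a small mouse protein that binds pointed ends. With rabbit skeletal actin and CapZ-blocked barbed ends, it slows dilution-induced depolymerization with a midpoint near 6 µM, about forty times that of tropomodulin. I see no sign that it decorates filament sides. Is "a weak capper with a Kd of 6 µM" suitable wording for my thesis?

No, call it a half-maximal inhibitory concentration for depolymerization. Even a protein that acts only at the tip can keep monomers off far more readily than it keeps subunits on. The difference can exceed a hundredfold, enough to erase your fortyfold deficit. Your control gives no warning, because tropomodulin does both at around 0.1 to 0.2 µM.

To find out, mix 0.8 µM F-actin and 8 nM CapZ with your protein, then supply 2 µM G-actin (8% pyrene) in polymerization buffer. Above all, start at a few nanomolar and work up until the transition is covered. A series centered on 6 µM might just give a flat, saturated line. Treat tropomodulin identically.

Express the early slopes as fractions of the rate without your protein, and fit them to 1 − A·c/(K + c), where c is dose and A is the greatest fractional inhibition. Put K in your thesis as an apparent Kd, next to the 6 µM. It stays "apparent" until you measure binding directly.

This split has been seen in one protein family in vitro, so yours could still be weak both ways.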